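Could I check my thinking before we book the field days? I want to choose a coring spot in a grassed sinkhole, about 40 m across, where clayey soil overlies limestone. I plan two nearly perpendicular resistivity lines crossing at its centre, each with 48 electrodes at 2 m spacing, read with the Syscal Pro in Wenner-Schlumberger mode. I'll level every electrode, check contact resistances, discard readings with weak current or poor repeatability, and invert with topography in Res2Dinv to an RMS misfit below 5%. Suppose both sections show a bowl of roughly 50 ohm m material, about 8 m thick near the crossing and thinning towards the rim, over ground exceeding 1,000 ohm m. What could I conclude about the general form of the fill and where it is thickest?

Let's draw the bowl with a line across it. Our 48 electrodes span 94 m, leaving about 27 m beyond each rim, and we can expect to see roughly 15 to 18 m down at the centre. An 8 m base is comfortably within reach, and a contrast of at least twentyfold makes a strong target.

Could the array itself have drawn the bowl? Wenner-Schlumberger with a smooth inversion will round off steps and can miss narrow slots or pinnacles. However, to overturn our reading it would have to turn a fairly uniform cover into metres of thickening across twenty electrode spacings. It resolves both vertical and lateral changes adequately at that scale, so another array would mostly alter the edges.

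Next, we are treating a three-dimensional hollow as two-dimensional, so limestone beside each line contributes to the readings. At the crossing, though, the rim is about 20 m away and the floor only 8 m down, so the ground beneath should dominate. We might get a somewhat biased depth, shared by both lines, but the broad form should survive.

Finally, we mainly measure a conductive layer's thickness divided by its resistivity, so 8 m at 50 ohm m can resemble 10 m at about 60. The short spacings constrain the fill's resistivity and limit that trade-off. Allowing for smoothing and a weathered contact too, we should expect roughly a couple of metres of depth uncertainty, even with a misfit below 5%.

We could therefore conclude that conductive, probably clayey fill forms a broad bowl over limestone, thinning towards the rim and thickest, along the surveyed lines, near the crossing at roughly 8 m. The very deepest pocket could lie between the lines, but the crossing is a well-supported coring spot. Book the days, and bring enough rods to go a few metres beyond 8 m.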